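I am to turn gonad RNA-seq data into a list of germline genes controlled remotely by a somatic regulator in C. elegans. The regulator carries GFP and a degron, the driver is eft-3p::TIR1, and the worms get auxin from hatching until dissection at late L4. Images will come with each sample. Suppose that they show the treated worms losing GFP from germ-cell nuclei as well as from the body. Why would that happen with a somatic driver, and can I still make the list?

Despite its somatic label, this driver can deplete germline protein almost completely during long treatments, as it does with tagged DAF-16. The likely reason is weak TIR1 expression in germ cells, but that is not settled, since somatic depletion might lower the germline protein indirectly. My list would be ambiguous either way. Any transcript could be responding to loss of the regulator in the very cells being sequenced.

Because results vary from lab to lab, I need to measure the drop in our strain. I will compare germ-cell fluorescence with and without auxin under the sequencing conditions, including tagged worms without TIR1 to reveal any loss that occurs before auxin is added.

If the drop is real, I will request matched samples with sun-1p::TIR1 and verify their germline depletion. These will show which changes germline loss is sufficient to produce. I will also try a shorter exposure or a single-tissue driver, imaging the germ cells again. I will list a gene as remotely controlled only if it still responds when germline protein is measurably preserved.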